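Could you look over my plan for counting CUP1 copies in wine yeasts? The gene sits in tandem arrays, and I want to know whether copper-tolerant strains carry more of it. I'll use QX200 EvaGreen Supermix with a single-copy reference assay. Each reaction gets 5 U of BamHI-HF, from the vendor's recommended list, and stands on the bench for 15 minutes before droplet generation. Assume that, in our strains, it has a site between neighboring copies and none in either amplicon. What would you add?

Run as written, this would probably make your long arrays look short. In that supermix, 5 U of BamHI-HF leaves genomic DNA largely intact after 15 minutes at room temperature, despite the recommendation. Copies that remain joined enter one droplet and give one positive signal. HindIII-HF fails under those conditions too, so it is no substitute.

1. Map ScaI sites in your strains. ScaI-HF does cut in this supermix on the bench, but you need it to cut between CUP1 copies and leave both amplicons whole.

2. For each candidate enzyme, put about 140 ng of yeast DNA into 22 µL of 1× supermix. Use 5.5 U for ScaI-HF, and incubate for 15 minutes at room temperature. Resist warming the tube or giving it longer: if the mix acts by slowing certain enzymes in the cool, a more generous test could hide the failure.

3. Prepare two controls from the same DNA, one uncut and one digested in the enzyme's own buffer. The second shows what success looks like, but cannot tell you what happens in supermix.

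4. Run them side by side on agarose. Accept an enzyme when its supermix lane forms a smear like the buffer digest. If the lane resembles uncut DNA, choose another enzyme and repeat the gel.

5. Should the restriction map force you to keep BamHI-HF, try 15 minutes at 37 °C before making droplets. It cuts in the mix at that temperature, though perhaps incompletely, and the warm step could affect the counts. Put this version through the gel as well.

6. Confirm the revised setup in ddPCR with blanks and a fresh standard.

Provided the sites fit, make ScaI-HF your enzyme, and start the strain panel once it has passed those checks.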